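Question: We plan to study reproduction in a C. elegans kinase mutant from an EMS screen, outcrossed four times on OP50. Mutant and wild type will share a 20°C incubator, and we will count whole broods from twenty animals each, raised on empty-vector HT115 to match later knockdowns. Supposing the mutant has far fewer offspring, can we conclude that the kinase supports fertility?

Best answer: Many would ask about temperature, but a shared incubator takes care of that. My concern is that you are letting one mutagenized lineage speak for one gene, under conditions it wasn't checked in. Established lines often contain more than their descriptions say. A wheat line supposedly missing a chromosome's end can keep an invisible piece of it, so that markers on the piece get mapped to the wrong place.

Your unseen extra would be a second EMS lesion, whose cost in offspring you would charge to the kinase. I can't say that you have one, but good health on OP50 doesn't exclude it. Loss of the copper importer chca-1 is nearly silent there, yet cuts broods and badly slows growth on HT115 with no RNAi at all.

Before concluding anything, compare several homozygous outcrossed lines with an independent allele, ideally a CRISPR deletion in your wild type. Measure broods and time to mid-L4 on both foods. Start from bleached eggs, because 1% OP50 in the lawn can ease the defect. Credit the kinase if the independent allele agrees on pure HT115 and the intact gene restores fertility.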